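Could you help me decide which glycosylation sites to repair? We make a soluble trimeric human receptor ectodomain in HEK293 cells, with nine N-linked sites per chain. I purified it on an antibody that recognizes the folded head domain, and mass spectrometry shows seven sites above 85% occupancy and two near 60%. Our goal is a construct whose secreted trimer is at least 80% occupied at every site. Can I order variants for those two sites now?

Hold the order until you have measured trimer purified by tag capture and size exclusion. Your antibody selects a conformation, and molecules lacking glycans may bind it poorly. That can inflate occupancy by around 20 percentage points or more, even far from the head domain, so a site reading 90% might miss your target.

Express a His-tagged version in at least two independent productions. Split each harvest between your antibody column and nickel resin. Isolate the trimer peak from the nickel eluate by size exclusion, since the tag also captures monomers and dimers, and check its size on a native gel.

Analyze both portions identically. For each site, divide the glycosylated peptide signal by the sum of the glycosylated and unglycosylated signals. Judge each difference between routes against the variation between productions.

Then choose for repair every site below 80% in the tag-purified trimer. Don't simply subtract 20 points from your present figures. Evidence for this bias is narrow, and your split harvests will show whether and where it affects your receptor.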